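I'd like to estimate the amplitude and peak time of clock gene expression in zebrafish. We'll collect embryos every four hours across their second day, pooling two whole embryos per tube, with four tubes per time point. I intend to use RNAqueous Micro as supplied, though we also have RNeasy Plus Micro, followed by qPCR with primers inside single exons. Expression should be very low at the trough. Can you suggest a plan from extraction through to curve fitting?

Switch to RNeasy Plus Micro, and check the RNA for genomic DNA before fitting any rhythm. Your primers amplify DNA as well as cDNA, so appreciable carryover could raise the trough and shrink the peak-to-trough ratio. With two embryos, RNAqueous leaves contamination after its supplied DNase, whereas the RNeasy column leaves hardly any.

1. Pass every lysate through the gDNA Eliminator column, because RNeasy also yields substantial DNA without it. Accept the slight loss of mRNA intactness, and mix time points across extraction batches.

2. If you stay with RNAqueous, complete its DNase step and then use Heat&Run. Combine 20 µL of RNA with 1 µL of HL-dsDNase and 2 µL of 10× buffer. Hold at 37 °C for 10 minutes, then at 58 °C for 5 minutes, with no cleanup afterward. Expect this to remove the bulk of the DNA but leave some.

3. Put 2 ng of each RNA, without reverse transcription, into each of two qPCR assays, elfa and loopern4. Both primer pairs must recognize genomic DNA. Loopern4 is repeated throughout the genome, so it exposes traces that elfa cannot. Run water alongside, plus a genomic DNA control that has to amplify.

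4. Proceed when both assays are no higher than water. A faint loopern4 signal alone leaves further digestion up to you, since an effect of such traces on expression estimates has not been established. If elfa comes up or loopern4 is strong, apply the digest and test again. Change kits if that fails.

5. Reverse transcribe equal amounts of the accepted RNA, measure your clock genes, and normalize to references that are stable across these stages and times.

6. Fit expression = M + A cos(2π(t − φ)/24), with t in hours and A positive. Report A as the amplitude, φ as the peak time and M as the mean level.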